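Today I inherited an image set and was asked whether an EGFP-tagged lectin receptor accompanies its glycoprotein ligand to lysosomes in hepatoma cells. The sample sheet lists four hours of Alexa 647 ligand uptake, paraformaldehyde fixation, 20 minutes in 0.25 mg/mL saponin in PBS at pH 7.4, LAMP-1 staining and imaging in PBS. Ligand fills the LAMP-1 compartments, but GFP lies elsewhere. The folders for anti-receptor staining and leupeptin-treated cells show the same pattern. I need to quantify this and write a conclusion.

Can I trust the empty green channel? I would hesitate if these cells had only been fixed and left in buffer, since lysosomal GFP can stay hidden under those conditions, possibly through residual acidity. But they went through saponin at neutral pH and were imaged in PBS. The compartments were already open to the buffer, so acid quenching is no reason to prepare new samples.

Digested GFP would not come back with detergent, but the leupeptin and antibody images address that possibility, and they agree with the GFP images. I can get on with ordinary colocalization.

I will segment on LAMP-1, subtract background and calculate the share of ligand and receptor inside those regions for each cell. I will hold thresholds constant across conditions and confirm from the metadata that acquisition settings match. Because LAMP-1 also marks late endosomes, I will name the compartments accordingly.

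If the numbers match my impression, I will write that receptor was not detected in ligand-containing late endosomes or lysosomes in permeabilized cells, consistent with earlier separation from its cargo.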